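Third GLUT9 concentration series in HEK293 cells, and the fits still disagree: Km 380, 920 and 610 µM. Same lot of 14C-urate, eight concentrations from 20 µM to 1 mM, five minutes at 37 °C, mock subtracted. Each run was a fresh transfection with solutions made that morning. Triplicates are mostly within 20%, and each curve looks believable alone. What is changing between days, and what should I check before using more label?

My best bet is that the top of the curve is too poorly defined to fix Km. Your highest concentration is only one to three times Km, so 20% scatter can move the estimate twofold. Before using more label, compare the profile confidence intervals and fit all three runs with a shared Km and separate Vmax values, using relative weighting. If that fits about as well, you have no evidence that Km changed.

The likeliest real daily difference is how much urate is dissolved. It dissolves slowly and can precipitate after neutralisation, while an alkaline stock can raise the pH of your top points. Make an unlabelled series as usual, hold it for the usual time, then check pH and absorbance at 292 nm before and after spinning. Diluted to 50 µM, it should read about 0.62 in a 1 cm cuvette. Loss on spinning means solid urate. Dissolve the stock fully in minimal NaOH, dilute into warm buffer just before use, and match pH throughout.

Next, five minutes may be beyond the initial rate. Stronger transfections approach equilibrium sooner, which tends to inflate apparent Km, so see whether the 920 µM run had the most uptake per mg at 20 µM. Spend your next label on 0.5, 1, 2 and 5 minutes at 20 µM and 1 mM, and choose a time that is linear for both. Keep potassium, confluence and time since transfection constant, since GLUT9 is voltage sensitive, and use quick, ice-cold washes to limit efflux.

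Then repeat with points up to about 2 mM, if they pass the spin test, and count each dosing solution to confirm specific activity. If solubility limits you, report the shared Km with its interval. If expression is the trouble, use less DNA or a stable pool.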